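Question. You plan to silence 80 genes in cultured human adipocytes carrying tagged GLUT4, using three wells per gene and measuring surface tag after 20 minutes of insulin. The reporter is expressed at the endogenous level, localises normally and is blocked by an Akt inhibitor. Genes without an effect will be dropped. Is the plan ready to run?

Model answer. The readout is a substitute, tested with one kind of disturbance and now used for another. Two things that respond alike to a drug need not respond alike to losing a protein.

Here the tag substitutes for native GLUT4. In mouse adipocytes, a reporter can pass all these checks and still miss most knockdown effects, for unknown reasons. In human cells this is only a suspicion, but it would mean dropping real regulators.

The line therefore needs qualifying first. Deplete about ten known regulators equally in reporter and parental cells. Measure the tag in the former, native surface GLUT4 in the latter with a validated antibody such as LM052, and surface transferrin receptor in both. Normalise to non-targeting controls and regress reporter-line responses on parental ones. Require a slope near one, with scatter matching replicate noise. If only the receptor agrees, suspect the reporter. Retest important negatives in parental cells.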